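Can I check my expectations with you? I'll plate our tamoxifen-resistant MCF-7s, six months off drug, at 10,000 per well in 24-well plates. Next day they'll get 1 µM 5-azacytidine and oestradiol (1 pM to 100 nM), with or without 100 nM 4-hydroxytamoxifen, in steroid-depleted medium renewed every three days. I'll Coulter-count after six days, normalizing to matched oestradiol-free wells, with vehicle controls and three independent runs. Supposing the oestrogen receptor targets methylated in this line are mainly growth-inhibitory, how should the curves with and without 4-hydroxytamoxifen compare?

Let's follow the azacytidine first. Some hydrolyses within hours, much of what enters cells goes into RNA, and a smaller share reaches replicating DNA and traps DNMT1. Each feed is therefore a pulse, but demethylation persists through division, so two pulses should partly reopen the silenced promoters. Oestradiol-bound receptor, which resistant MCF-7s generally retain, can then transcribe those genes. On your supposition, that slows growth.

The same RNA incorporation and enzyme trapping can be toxic, so we should ask whether any growth will be left to inhibit. Flattening the curves would take near-complete arrest or heavy killing, whereas 1 µM every three days is likely to cause modest slowing. The matched oestradiol-free wells receive it too, so that cost largely divides out. Toxicity alone would not produce an oestradiol-dependent decline that an antagonist reverses.

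Now we follow the ligands. Six months off drug leaves no meaningful tamoxifen carryover, and depleted medium supplies little oestrogen. The added 4-hydroxytamoxifen competes for the same pocket with broadly comparable affinity, so at 100 nM it dominates until oestradiol reaches the nanomolar to tens-of-nanomolar range. Could its partial agonism switch on the reopened genes too? It would need to approach oestradiol's efficacy to erase the contrast, which is unlikely at classical targets in breast cells.

Finally, we count the cells that remain attached and are harvested. Dead cells leave with the medium, so our number combines slower division with any death, and both push it in the same direction.

Without 4-hydroxytamoxifen, we should see counts fall from 100% as oestradiol rises, then level off. With it, the curve should lie higher, staying near 100% through the low and middle doses and declining only as oestradiol begins to outcompete it. We therefore expect 4-hydroxytamoxifen to relieve the growth inhibition, shifting the curve well to the right, with the gap probably narrowing towards 100 nM oestradiol.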